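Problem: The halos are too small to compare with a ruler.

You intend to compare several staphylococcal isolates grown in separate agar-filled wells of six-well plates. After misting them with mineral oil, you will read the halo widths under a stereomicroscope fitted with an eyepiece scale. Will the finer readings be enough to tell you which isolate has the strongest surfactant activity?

Magnification improves the halo measurement, but it cannot show how active the colony material is. On ordinary plates of 1.5% tryptic soy agar, an S. aureus strain ranks below an S. epidermidis strain by halo and above it by extract activity. Poorly soluble modulins staying near the colony are one possible reason, and sample handling is another. The effect is not confirmed for other isolates grown in wells, so begin with this cross-check.

Set up spare plates that will stay free of oil, with three independent cultures of every isolate. Rinse their colonies with water at 18 hours, transfer each to 500 µL of sterile water and vortex for 10 seconds. To check the influence of handling, prepare unrinsed 24-hour colonies too, equalised by optical density.

Dispense 20 µL drops onto Parafilm M, including water and 1% SDS controls. Measure them one minute later, counting greater width as greater activity.

Compare that order with the one from your 24-hour halos. If the same isolate leads both, say so. If the leaders differ beyond replicate scatter, record each with the assay that it won.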